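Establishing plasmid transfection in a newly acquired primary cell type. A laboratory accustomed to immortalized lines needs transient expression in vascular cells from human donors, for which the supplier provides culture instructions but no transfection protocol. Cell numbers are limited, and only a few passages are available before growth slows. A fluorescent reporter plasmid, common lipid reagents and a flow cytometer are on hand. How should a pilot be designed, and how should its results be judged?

Run one small lipid screen with a stopping rule, and judge it by the yield of healthy, expressing cells. Primary vascular cells often reach only 10 to 30% with lipids.

1. Freeze early-passage stocks, then seed one donor's cells in 24-well plates to reach about 80% confluence.
2. Test two reagents with 100 and 200 ng of endotoxin-free plasmid at a recommended lipid ratio, in duplicate. Include untreated and reagent-only wells, plus a familiar line as a positive control.
3. Run each with and without 5 µM MRT67307, a TBK1/IKKε inhibitor, since innate DNA sensing can suppress expression. Add it with the complexes, replenish it at the medium change, and wash it out at 24 hours.
4. Form complexes in serum-free medium and replace the medium after four hours (overnight for smooth muscle cells). Complete medium usually works, but omit heparin during exposure if delivery is poor, because it can disrupt complexes.
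5. At 48 hours, photograph the wells and collect floating and attached cells for cytometry with a viability dye and counting beads. Set gates on reagent-only cells, and record percentage positive, median intensity and live cell count.
6. Refine the lipid ratio and inhibitor dose, then confirm the best condition in two more donors, checking expression, morphology and the intended functional readout.

Aim for at least 70 to 80% of the untreated live cell count. Around 10% positive can suffice for imaging or reporter assays, whereas bulk functional assays usually need over half. If you keep the inhibitor, treat controls identically and verify recovery before studying inflammation, autophagy or metabolism.

If one refinement round falls short, move to nucleofection when plasmid is essential, modified mRNA for brief expression in most cells, or lentivirus for sustained expression.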